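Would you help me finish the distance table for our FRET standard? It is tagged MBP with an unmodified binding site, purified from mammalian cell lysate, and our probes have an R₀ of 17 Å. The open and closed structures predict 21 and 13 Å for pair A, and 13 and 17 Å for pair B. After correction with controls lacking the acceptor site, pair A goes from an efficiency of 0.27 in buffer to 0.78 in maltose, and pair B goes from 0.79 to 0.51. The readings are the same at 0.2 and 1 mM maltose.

You can assign buffer to the open structure and maltose to the closed one. MBP from mammalian cells sometimes needs a weakened pocket because it purifies already shut, apparently with a host ligand inside. Such protein gives closed values in buffer and ignores maltose. Yours moves in opposite directions at the two pairs, saturates, and covers most of the predicted range, so W340A and 10 mM maltose are unnecessary.

Start with r = R₀(1/E − 1)^(1/6). Pair A comes to about 20.1 Å open and 13.8 Å closed. Pair B comes to about 13.6 Å open and 16.9 Å closed. All four are within 1 Å of the predictions.

The movements are slightly smaller than in the crystals, as expected when each state contains a range of distances. For a second column, average the Förster efficiency over a Gaussian and adjust the mean until it reproduces each reading. Use an 8 Å full width at half maximum, identify it as an assumption, and report how the answers vary over 6–9 Å.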